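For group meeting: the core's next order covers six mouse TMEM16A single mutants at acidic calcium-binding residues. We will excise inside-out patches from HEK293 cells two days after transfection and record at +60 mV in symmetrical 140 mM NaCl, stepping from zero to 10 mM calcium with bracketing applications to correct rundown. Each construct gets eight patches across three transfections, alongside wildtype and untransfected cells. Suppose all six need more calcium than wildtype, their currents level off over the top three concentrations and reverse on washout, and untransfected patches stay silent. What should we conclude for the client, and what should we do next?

The plateaus matter most here. If 10 mM calcium had been too little for the weakest mutants, we would be normalizing to a false maximum and could give only lower bounds on their half-activating concentrations. All six level off over three concentrations, so we have enough range to fit them, and going higher would mostly add ionic strength and surface charge effects.

Could something else flatten the curves? Rundown during a long series could cancel a still-rising response, but our bracketing applications correct for that. Chloride depletion seems unlikely with excised patches facing 140 mM on both sides. If calcium is added as its chloride salt, the top solution shifts the reversal potential by about 3 mV, trimming our driving force by roughly five percent, which is too little to hide a substantial rise. Silent untransfected patches and reversal on washout argue strongly against endogenous channels or deteriorating seals.

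Poor expression would give us fewer channels, but each patch is normalized to its own maximum, and so few channels cannot deplete calcium from a flowing solution. Expression therefore should not move the midpoint. Eight patches across three transfections should support clear shifts, although we would be less sure of the order among similar mutants.

What remains open is mechanism. The midpoint depends on both calcium binding and how readily the bound channel opens. Weaker coordination is the likely explanation given these residues, but our curves do not measure a binding constant, and repeating them would not change that.

We should tell the client that all six mutants form functional calcium-activated channels with reduced apparent calcium sensitivity at +60 mV, consistent with these residues contributing to calcium binding. We run the order as designed and, given these results, deliver the fitted midpoints, Hill slopes and fold shifts with confidence intervals. No further experiments are needed.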